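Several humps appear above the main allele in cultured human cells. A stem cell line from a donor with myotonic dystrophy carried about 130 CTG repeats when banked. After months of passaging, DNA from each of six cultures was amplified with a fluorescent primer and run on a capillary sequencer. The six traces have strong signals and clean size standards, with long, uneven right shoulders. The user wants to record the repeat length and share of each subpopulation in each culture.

Amplify every culture's DNA in at least three to five separate reactions, and report how well each hump reproduces before calling it a subpopulation.

Local peaks among long expanded repeats can shift and change height between PCRs, even with about 10,000 genomes in the tube. Possibly only a small fraction of long templates starts amplifying, which a strong final signal would conceal. The evidence is slim and comes from mouse material, so begin by checking your own line.

1. Set up about eight PCRs on each of two or three typical samples. Inject one product several times as well. Reinjection measures only instrument noise and never counts as another PCR.
2. Calculate the reactions needed per culture as n = (s/d)², where s is the pilot standard deviation and d is the standard error you want. For example, s = 1.5 repeats and d = 0.5 would require nine. Run each product separately.
3. Size DNA from the earliest banked cells to establish the starting length and peak width. Individual stutter teeth are not subclones.
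4. Scale each trace to unit area and fit Gaussians to its outline until about 98% of the area is accounted for.
5. Pair up components between reactions, allowing a difference much smaller than the gap between humps. List the mean and standard deviation of position, height and area, together with how many reactions contained each hump.
6. Mark any hump that comes and goes or is lost on averaging. If most are marked, give only the averaged profile and expanded fraction.
7. Retest some cultures with three times as much DNA. A real hump should stay in place, whereas a chance one should wander or smooth out.
8. Amplify known mixtures of two repeat lengths before interpreting areas as shares, since PCR underrepresents the longer allele.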